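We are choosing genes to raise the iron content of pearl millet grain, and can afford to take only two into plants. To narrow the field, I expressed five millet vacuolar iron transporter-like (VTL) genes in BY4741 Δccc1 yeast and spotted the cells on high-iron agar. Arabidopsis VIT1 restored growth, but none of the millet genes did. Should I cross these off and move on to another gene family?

Retest all five in DY150 Δccc1 before dropping any. The yeast background can determine whether a plant VTL rescues at all, and BY4741 can give a blank where DY150, derived from W303, gives growth. Your VIT1 result does not prove that weaker activity was detectable.

Move the same plasmids into the DY150 mutant, include its parent with empty vector, and repeat the spots. Count even partial improvement over the empty-vector mutant as rescue. This advice rests on few proteins, so only the retest will tell you whether it applies to millet. Meanwhile, mark all five as unresolved.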